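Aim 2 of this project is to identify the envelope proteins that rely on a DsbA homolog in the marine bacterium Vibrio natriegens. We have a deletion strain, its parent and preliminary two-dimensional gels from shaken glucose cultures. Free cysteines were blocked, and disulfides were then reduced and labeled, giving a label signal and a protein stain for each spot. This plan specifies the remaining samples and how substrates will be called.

The primary comparison will use both strains grown under oxygen limitation, in completely filled, sealed 15 mL screw-cap tubes. A shaken pair will run alongside. In air, some substrates can gain disulfides without DsbA, so our preliminary gels may understate dependence despite identical shaking.

We will inoculate thinly so that most protein is made after oxygen falls, and follow growth in spare tubes. At OD600 0.4, or before growth levels off, we will open each harvest tube and immediately add 1.8 mL to 200 µL of ice-cold 100% (w/v) trichloroacetic acid. Samples will stay on ice for at least 20 minutes before processing.

Label and stain will be normalized to abundant cytoplasmic proteins unaffected by the deletion. Each spot's label-to-protein ratio in the parent will be divided by that in the mutant, within each oxygen condition. Reproducible values of at least 1.5 will define candidates, subject to envelope localization and conserved cysteine pairs.

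The oxygen effect rests on limited E. coli evidence, so a pilot will check whether sealing lowers envelope protein labeling specifically in our mutant. Every call will be reported with its growth condition.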